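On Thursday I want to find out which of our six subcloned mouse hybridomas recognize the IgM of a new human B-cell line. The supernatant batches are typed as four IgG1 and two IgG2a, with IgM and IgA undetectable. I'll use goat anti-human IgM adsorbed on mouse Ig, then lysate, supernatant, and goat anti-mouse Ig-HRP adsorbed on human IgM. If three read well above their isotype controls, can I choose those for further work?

Yes, I can read this plate in the normal way. The time to worry about this sandwich is when supernatants may contain mouse IgM, as they do straight after a fusion. IgM secretors then look positive whether they bind or not, even with both reagents adsorbed. For that job I'd run irrelevant IgM and, if it gave signal, add protein G-HRP on an F(ab')2 coat and isotype the hits.

These six are clonal, though, and the very batches I'll be pipetting are confirmed free of IgM. Whether the false signal comes from the goat serum recognizing IgM or from IgM being sticky, it needs mouse IgM in the well. A protein G plate would have nothing of that kind to remove, and my usual conjugate covers the subclasses better anyway.

I'll set up one plate with duplicate dilutions, the IgG1 and IgG2a controls, and my routine wells without lysate. Any supernatant with a lysate-dependent signal clearly above its control goes on to the specificity panel.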